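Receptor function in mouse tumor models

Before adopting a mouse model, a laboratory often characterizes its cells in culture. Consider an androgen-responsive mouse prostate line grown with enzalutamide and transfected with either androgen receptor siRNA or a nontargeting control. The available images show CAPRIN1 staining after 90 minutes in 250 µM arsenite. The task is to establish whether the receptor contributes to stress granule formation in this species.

Granules appear when stress crosses a threshold, which enzalutamide lowers in receptor-positive human prostate cells. Receptor knockdown merely slows that sensitized response, so arsenite above about 100 µM, or late fixation, conceals its contribution. New images are therefore needed.

After 24 hours of 10 µM enzalutamide or vehicle, titrate arsenite around 20 µM in control cells. Keep the lowest dose at which only the combination produces granules. Under that combination, compare knockdown with control at 30, 60 and 75 minutes, looking for a gap that closes. Mouse cells may differ, so verify sensitization and timing first.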